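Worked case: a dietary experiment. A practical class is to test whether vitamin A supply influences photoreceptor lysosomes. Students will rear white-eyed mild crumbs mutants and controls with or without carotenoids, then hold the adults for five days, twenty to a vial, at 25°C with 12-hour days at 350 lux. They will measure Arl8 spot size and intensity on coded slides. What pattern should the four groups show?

The design removes one requirement of a response while supplying very little of another. When two inputs are both needed to put a pathway under strain, withdrawing either makes little difference if the other is already scarce.

The early crumbs defect requires both dietary vitamin A and light. The probable reason is that the first is needed to make rhodopsin, and the second sends it for degradation. At 350 lux, even well-fed mutants may turn over too little to develop enlarged compartments. Although the minimum effective intensity is unknown, the likely outcome is that mutants resemble controls on both diets. The class would then conclude, wrongly, that vitamin A has no bearing on the mutant's lysosomes.

To test the diet, first supply enough light to produce the phenotype. Give all four groups 12 hours at 2,100–2,500 lux, measured at the vials, followed by 12 dark hours. On normal food this cycle leaves the mutant retina intact for twice the planned five days. Dissect about six hours after lights-on, verify Arl8 rows in carotenoid-fed controls, and inspect the rhabdomeres with phalloidin. Compare each mutant group with controls on the same food. Mutant compartments should now be larger and brighter with carotenoids, and that excess should disappear without them.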